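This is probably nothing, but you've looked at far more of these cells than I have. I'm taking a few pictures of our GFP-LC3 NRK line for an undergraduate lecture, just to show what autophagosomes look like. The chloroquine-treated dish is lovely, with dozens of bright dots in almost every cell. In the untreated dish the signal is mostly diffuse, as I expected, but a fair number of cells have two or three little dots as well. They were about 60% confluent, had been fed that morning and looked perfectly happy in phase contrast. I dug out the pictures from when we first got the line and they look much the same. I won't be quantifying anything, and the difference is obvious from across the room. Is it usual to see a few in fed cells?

Yes, that's entirely usual. Fed cells carry out basal autophagy all the time to clear worn proteins and organelles, so two or three dots against a diffuse background is just what healthy GFP-LC3 NRK cells should look like. Your early pictures agree, and I'd use the new ones as they are.

Those few dots also make a nice teaching point. Autophagosomes are normally cleared about as fast as they form, so you catch only a handful at any moment. Chloroquine blocks that clearance and they pile up, like water in a sink with the tap running and the plug in.

For the slide, show the pair side by side with matching display settings, ideally in greyscale, since small green dots tend to vanish on a projector.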